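Primary adult human adrenocortical cells do poorly in the Matrigel culture routinely used for epithelial organoids. Once embedded, they grow adherently, and most are lost at passaging. In matrix-free suspension, they self-assemble into organoids that can be passaged, consist mainly of NR5A1-positive, CYP11B1-positive cortical cells, and secrete more cortisol in response to ACTH.

To grow them, coat 24-well plates with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature, then wash twice with PBS. Digest 2–5 mm³ tissue pieces in 500 µL collagenase I (1,000 U/mL) for 30 minutes at 37°C, quench with 10% FBS, and filter at 70 µm. Seed 30,000 cells per well without matrix.

Use advanced DMEM/F-12 with 1× B27, 1× GlutaMAX, 1% penicillin-streptomycin, 100 µg/mL Primocin, 10 mM HEPES, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add R-spondin1 at 500 ng/mL, WNT3A at 200, EGF at 50, FGF10 at 100, FGF7 at 25 and FGF2 at 50, treating these doses as starting values. WNT3A and EGF are needed for initial growth, and the FGFs for structural integrity. Incubate at 37°C in 5% CO2, changing the medium every 3 days for up to 10 days.

Expect rapid expansion until about passage three, followed by a marked slowdown. Count cells at each passage, and try setting each donor's split ratio and timing from those counts. The organoids do not reproduce cortical zonation.

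One possible reason Matrigel fails is that adult adrenal stem cells proliferate too little to build organoids from single cells. Alternatively, the cells may attach to the matrix or plastic and be recovered poorly, in which case a different harvesting method might help. Suspension works whichever explanation is right.

For a different cell source, split the cells equally between suspension and Matrigel in the same medium. After the first passage, choose whichever yields more viable NR5A1-positive cortical cells.

This behaviour is established for normal adult human adrenal tissue taken from beside benign tumours that do not secrete cortisol. The comparison is untested for other matrices, dilute Matrigel and embedding of preformed aggregates, and for fetal, animal, tumour-derived and pluripotent-derived cells, so assume neither success nor failure there.

By default, grow primary adult human adrenocortical cells in matrix-free suspension on low-adhesion plates, and plan to finish expanding them by passage three.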